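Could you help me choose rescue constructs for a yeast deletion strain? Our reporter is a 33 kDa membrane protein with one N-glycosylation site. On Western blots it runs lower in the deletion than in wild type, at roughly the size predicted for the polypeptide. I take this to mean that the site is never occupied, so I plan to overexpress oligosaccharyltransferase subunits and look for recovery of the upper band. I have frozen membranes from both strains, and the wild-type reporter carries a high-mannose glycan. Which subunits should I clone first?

Before cloning, establish that the lower band lacks sugar. A severely shortened glycan could also put it near the predicted size, and that would point you toward glycan assembly or trimming.

The key control is wild-type reporter digested with Endo H beside the same material digested with PNGase F. Endo H leaves one GlcNAc, while PNGase F leaves none. Although they differ by only 0.2 kDa, the Endo H product can run visibly higher at this protein size, because migration also reflects SDS binding, shape and charge.

1. Denature the wild-type membranes. If boiling aggregates the reporter, try 1% SDS at room temperature.
2. Make untreated, Endo H and PNGase F portions. Add nonionic detergent before PNGase F, which SDS inhibits, and digest to completion.
3. Prepare untreated and PNGase F portions of the deletion sample.
4. Load the three wild-type portions in that order, followed by the two deletion portions. Adjust the amounts to give thin bands of similar intensity.
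5. Look for a clear drop with Endo H and a small further drop with PNGase F, and repeat to confirm it. Evidence for this small gap is limited, and the asparagine-to-aspartate change made by PNGase F may contribute. If the digests do not separate, your blot cannot tell one sugar from none.
6. If they do, compare the deletion band with both. Alignment with the PNGase F product supports an absent glycan, whereas a slightly higher position suggests residual sugar.
7. Check whether digestion lowers the deletion band. A drop confirms an N-glycan. No drop is inconclusive, since tiny shifts can be missed and a lone GlcNAc resists PNGase F.

Go on to the transferase constructs if the calibrated blot supports an empty site. If it suggests residual sugar or cannot separate the controls, examine the site by mass spectrometry first.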